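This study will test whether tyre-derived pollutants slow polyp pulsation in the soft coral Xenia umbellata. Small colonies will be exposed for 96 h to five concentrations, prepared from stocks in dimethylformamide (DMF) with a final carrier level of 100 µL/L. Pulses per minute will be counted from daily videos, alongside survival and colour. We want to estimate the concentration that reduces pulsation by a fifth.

The carrier will be assessed first. In at least one clone of the stony coral Montipora digitata, DMF triggers mesenterial filament ejection, probably below 100 µL/L, while 96 h survival, tissue, colour and photosynthetic efficiency appear unaffected. Healthy-looking Xenia controls therefore need checking too.

Six individually housed colonies in DMF and six in seawater, renewed at 48 h, will be scored blind for ejection and pulsation at 96 h. Pollutants will be dissolved directly in seawater where practical. The rest will receive minimal, equal DMF, with both behaviours recorded in carrier and seawater controls.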